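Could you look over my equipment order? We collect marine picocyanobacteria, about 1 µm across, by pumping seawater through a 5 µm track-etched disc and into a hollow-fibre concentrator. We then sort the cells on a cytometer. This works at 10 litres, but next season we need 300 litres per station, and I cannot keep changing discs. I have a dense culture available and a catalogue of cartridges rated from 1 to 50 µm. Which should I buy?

Buy a few 35 µm pleated polypropylene cartridges, and measure cell recovery through them before ordering the season's supply.

That sounds too coarse, but a rating describes the large particles a filter stops. It makes no promise that small ones get through. Your disc has discrete holes, whereas a fibrous cartridge can trap tiny cells within its thickness. Even at 20 µm you could lose a third to nearly half of your cells, and pleating does little to prevent it. At 35 µm, recovery can be about as good as with your disc.

Here is how I would settle the order.

1. Dilute your culture in seawater medium, record the volume and count the cells by flow cytometry.
2. Pump it through the whole rig, including the concentrator, at the flow you will use on station. Make replicate runs with each candidate and with your 5 µm disc.
3. Measure and count each concentrate. Recovery is (recovered concentration × recovered volume) / (input concentration × input volume).
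4. Divide cartridge recovery by disc recovery, which allows for losses in the concentrator. Accept a value near one. If it is clearly lower, try a coarser cartridge.
5. Repeat with 300 litres of natural seawater, because material building up in the filter may change what it holds back.

Please make time for these runs. The evidence for 35 µm is narrow, so it is only a starting point for your product and organism. It does not cover woven screens, larger cells or cells attached to particles.

You will see more unwanted plankton in the concentrate, and your sorter can remove them. If you ever need a sharp size fraction without sorting, this cartridge will not give you one.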